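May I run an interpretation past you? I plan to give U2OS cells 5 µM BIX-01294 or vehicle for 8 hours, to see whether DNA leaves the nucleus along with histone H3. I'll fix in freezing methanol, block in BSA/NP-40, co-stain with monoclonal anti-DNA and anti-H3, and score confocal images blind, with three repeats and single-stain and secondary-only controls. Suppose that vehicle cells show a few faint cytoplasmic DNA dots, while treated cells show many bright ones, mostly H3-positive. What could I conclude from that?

Let's picture the cell over those eight hours. BIX-01294 enters, inhibits G9a and, as a weak base, accumulates in acidic compartments, so the cell is probably stressed and building up autophagic vesicles. Cold methanol then stops it within seconds. Chromatin precipitates in place, and the later detergent block is unlikely to move it, especially in one group alone.

Could we be seeing mitochondrial DNA? The antibody can recognise it, and it plausibly explains the faint vehicle dots. But mitochondrial nucleoids are packaged by TFAM and lack nucleosomes, so even clumped or released nucleoids should be H3-negative. To mislead us, most would have to coincide with an unrelated H3 signal. That is unlikely in confocal sections, and our single-stain controls cover bleed-through.

Could the cell instead be dying, or have divided badly? Only roughly a third of the cells could pass through mitosis in eight hours, and missegregation usually leaves one or two micronuclei, so it would hardly explain many dots per cell. Apoptosis could, but it would also give shrunken cells with condensed, fragmented nuclei, which we would recognise in the same images. Widespread death at this dose and time seems unlikely.

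So, in cells with otherwise intact nuclei, we can conclude that BIX-01294 increases cytoplasmic DNA associated with H3, most reasonably chromatin that has left the nucleus. Fixed images do not tell us its exit route, whether it is free or inside vesicles, whether slower clearance contributes, or whether G9a inhibition is responsible.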